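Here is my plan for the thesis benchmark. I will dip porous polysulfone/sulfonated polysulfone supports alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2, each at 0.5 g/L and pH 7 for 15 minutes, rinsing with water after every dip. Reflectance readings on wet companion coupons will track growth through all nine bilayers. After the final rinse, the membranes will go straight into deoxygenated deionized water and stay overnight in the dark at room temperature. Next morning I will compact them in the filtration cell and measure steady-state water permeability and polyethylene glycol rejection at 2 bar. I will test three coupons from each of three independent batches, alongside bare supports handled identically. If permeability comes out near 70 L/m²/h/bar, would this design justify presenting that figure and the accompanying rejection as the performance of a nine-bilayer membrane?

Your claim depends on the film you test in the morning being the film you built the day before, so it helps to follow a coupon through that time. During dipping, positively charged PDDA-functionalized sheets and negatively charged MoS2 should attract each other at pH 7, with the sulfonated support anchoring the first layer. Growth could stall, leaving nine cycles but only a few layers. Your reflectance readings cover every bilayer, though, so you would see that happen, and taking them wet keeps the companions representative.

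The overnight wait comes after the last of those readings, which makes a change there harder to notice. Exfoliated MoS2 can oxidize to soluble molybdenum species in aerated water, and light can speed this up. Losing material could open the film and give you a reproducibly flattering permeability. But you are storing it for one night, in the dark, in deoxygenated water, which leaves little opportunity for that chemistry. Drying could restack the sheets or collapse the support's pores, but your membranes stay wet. Staying wet has a cost of its own, however, which has been observed in a limited set of experiments and could not be predicted from their charges. On this support, a film that has never been dried can partly peel away in water and float off as a thin brown skin. Would your design notice? The reflectance readings end before storage, and a partly stripped coupon could still differ from a bare support. All three batches could then give a similar, attractive permeability without being intact nine-bilayer membranes.

So no, I would not present the figures on this design. After the final rinse, dry the membranes and their bare controls at 60 °C for 10 minutes, and only then put them in storage water. Stop there, because a fully dehydrated support loses its permeability. Expect a somewhat lower figure, perhaps 55 L/m²/h/bar, with most of the loss coming from the support.

The evidence that this prevents peeling is only visual, so soak dried and undried coupons overnight and look for floating film or bare patches. Report permeability and rejection from dried membranes that come through whole.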